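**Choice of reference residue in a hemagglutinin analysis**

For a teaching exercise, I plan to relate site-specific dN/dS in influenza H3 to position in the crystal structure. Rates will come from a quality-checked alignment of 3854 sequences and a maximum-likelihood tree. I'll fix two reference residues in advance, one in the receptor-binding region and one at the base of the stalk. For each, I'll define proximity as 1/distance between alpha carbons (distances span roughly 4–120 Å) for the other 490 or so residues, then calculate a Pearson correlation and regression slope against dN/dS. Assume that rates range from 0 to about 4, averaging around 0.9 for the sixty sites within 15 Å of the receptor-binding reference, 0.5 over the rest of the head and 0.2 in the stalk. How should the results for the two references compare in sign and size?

Let's sketch what 1/distance does. Each reference is left out of its own analysis, so proximity runs from about 0.008 to 0.25, with no extreme value at zero distance. For the receptor-binding reference, the sixty nearby sites have a typical proximity of roughly 0.1, the rest of the head roughly 0.04 and the stalk roughly 0.015. Their mean rates of 0.9, 0.5 and 0.2 fall in the same order.

Could a few fast sites beside the reference create the whole correlation? The reciprocal does give close neighbours extra leverage, so we should size that up. If we assume about 200 other head sites and 230 stalk sites, the three group means alone give a summed cross-product of roughly 3. One immediate neighbour with a rate of 4 would add roughly 0.7. A few such sites could noticeably raise the slope, but they would be adding to a trend already present. Even if we removed three sites with rates of 4, the remaining 57 would average about 0.74, and the difference between head and stalk would remain across hundreds of residues.

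Now we move the reference to the stalk base. The high proximities belong to slowly evolving sites, so the sign reverses. It will not be a mirror image, though. The reciprocal compresses all the distant head sites into a narrow band near 0.01, hiding the contrast between 0.9 and 0.5. Also, stalk rates sit only about 0.2 below the overall mean of roughly 0.4, whereas the receptor-binding neighbourhood sits about 0.5 above it.

We should expect a moderate positive result for the receptor-binding reference and a weaker negative one for the stalk. Assuming a rate standard deviation of around 0.5 to 0.6, rough estimates are r of +0.3 to +0.4 with a slope near +6, against r of about −0.2 with a slope near −3 to −4, in dN/dS per inverse ångström. Both reflect the same broad gradient from stalk to apex.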